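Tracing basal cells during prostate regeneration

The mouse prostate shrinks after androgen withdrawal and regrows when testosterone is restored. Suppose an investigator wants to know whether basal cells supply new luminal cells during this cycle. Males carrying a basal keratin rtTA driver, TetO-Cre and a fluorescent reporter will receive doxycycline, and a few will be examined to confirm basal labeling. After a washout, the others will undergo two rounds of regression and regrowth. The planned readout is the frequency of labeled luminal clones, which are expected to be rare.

A hasty analysis would credit every labeled luminal clone to a basal ancestor, counting any recombination outside the pulse as a change of lineage. The mammary gland shows how this can mislead. There, K14-rtTA/TetO-Cre labels only basal cells in induced virgins, yet lactating animals carry small luminal clones without ever receiving doxycycline. A clean starting pattern and a long washout thus give no assurance about the endpoint. Whether a prostate trace has comparable background must be determined in the line and colony being used.

1. Reserve several males carrying every transgene, and never give them doxycycline. Put them through the same two rounds of regression and regrowth as the traced animals, and collect both groups at the same age and stage. This matching matters most, because resting glands cannot reveal labeling that arises during the cycles.

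2. Sample the same lobes in both groups and identify the layers with basal and luminal markers. Score the sections without knowing which animals were induced.

3. Count labeled luminal clones and divide by the amount of epithelium examined, obtaining one rate per mouse. Note whether each clone adjoins labeled basal cells. An isolated luminal clone weighs toward recombination within that lineage.

4. Compare the groups with animals as replicates. If the undosed glands contain clones, the induced mean minus the never-induced mean may serve as an initial estimate of the labeling attributable to the pulse. Present both means alongside it.

5. If induced animals have clearly more clones, search glands taken immediately after the pulse for directly labeled luminal cells. Then test the conclusion independently. One option is to label luminal cells almost completely and look for dilution during regrowth, which can support an unlabeled contribution without identifying its source.

For this prostate experiment, report similar rates as suggestive of leak, and leave the origin undecided if the undosed group is missing. Conclude that basal cells supplied the clones only when there is a clear excess, the pulse was confined to basal cells, and the independent trace concurs.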